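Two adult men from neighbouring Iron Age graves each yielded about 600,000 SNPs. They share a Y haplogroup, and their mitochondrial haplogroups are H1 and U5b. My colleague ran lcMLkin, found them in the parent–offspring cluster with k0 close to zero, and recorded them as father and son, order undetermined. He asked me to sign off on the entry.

I approved it. The known difficulty arises when an inflated k0 pushes a parent and child into the sibling cluster and the other evidence permits either relationship. That calls for inspecting sharing along the chromosomes. These men, however, have different mitochondrial haplogroups, so they had different mothers and cannot be full brothers. Father and son is the only first-degree option, and the low k0 agrees. He can place them in successive generations as usual, using other relatives to decide who was the father and leaving that open if none settles it.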